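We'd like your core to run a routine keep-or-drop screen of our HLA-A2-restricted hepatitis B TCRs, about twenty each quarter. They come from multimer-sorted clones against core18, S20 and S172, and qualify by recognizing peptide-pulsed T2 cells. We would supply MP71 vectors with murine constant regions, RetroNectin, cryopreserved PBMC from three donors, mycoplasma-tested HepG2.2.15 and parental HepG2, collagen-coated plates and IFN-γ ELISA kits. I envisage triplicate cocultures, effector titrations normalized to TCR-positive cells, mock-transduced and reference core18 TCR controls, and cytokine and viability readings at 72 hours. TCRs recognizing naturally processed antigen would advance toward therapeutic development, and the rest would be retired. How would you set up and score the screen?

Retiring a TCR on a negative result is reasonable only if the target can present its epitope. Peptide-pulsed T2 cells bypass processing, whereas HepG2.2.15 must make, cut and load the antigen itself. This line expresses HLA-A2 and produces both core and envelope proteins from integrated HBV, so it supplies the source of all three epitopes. But does making the protein guarantee that enough of each peptide reaches the surface? Core is cytosolic, while envelope enters the ER and is largely secreted. Even S20 and S172, from the same protein, must be cut out and loaded separately. Their yields depend on antigen level and on this line's processing machinery, and either could fall below what a useful receptor needs.

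None of the proposed controls would reveal that. Mock effectors and parental HepG2 expose false positives, and the reference TCR proves only that core18 is displayed. A run could pass every control and still retire all the receptors against an envelope epitope that infected hepatocytes present. I cannot tell whether that will happen here, but the loss would be permanent and unnoticed.

I would keep your titrations and 72-hour readings, with two changes. First, add an unrelated, high-antigen target, such as HLA-A2-expressing HeLa transfected with full-length S or core, alongside its antigen-negative counterpart. Second, score within each epitope. Advance TCRs giving dose-dependent, antigen-specific IFN-γ and killing on either target, and retire a nonresponder only when another TCR against the same epitope responds on a target it missed. If a whole specificity stays silent, suspect the targets and hold those receptors.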